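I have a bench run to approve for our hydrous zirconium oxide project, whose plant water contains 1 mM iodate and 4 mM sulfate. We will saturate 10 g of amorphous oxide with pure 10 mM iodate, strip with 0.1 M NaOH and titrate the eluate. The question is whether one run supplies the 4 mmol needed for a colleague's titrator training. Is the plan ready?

A strong, clean feed is being used in a project about a weaker, mixed one, and loading conditions can change how much a sorbent gives back. Here, pure concentrated iodate leaves 12–20% resistant to alkali, a residue that largely vanishes with water like the plant's, probably because sulfate blocks the tight sites. Carrying it over as a fraction or an amount per gram would understate plant recovery.

But nothing is being carried over. I only need enough iodate in a bottle. At about 1 mmol/g, the bed will bind roughly 10 mmol. The residue will very likely form, yet even a 20% loss leaves about 8 mmol, twice the requirement.

I will approve it as written. We will load to saturation, rinse briefly, strip until release is negligible, and titrate the pooled eluate before handing it over.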